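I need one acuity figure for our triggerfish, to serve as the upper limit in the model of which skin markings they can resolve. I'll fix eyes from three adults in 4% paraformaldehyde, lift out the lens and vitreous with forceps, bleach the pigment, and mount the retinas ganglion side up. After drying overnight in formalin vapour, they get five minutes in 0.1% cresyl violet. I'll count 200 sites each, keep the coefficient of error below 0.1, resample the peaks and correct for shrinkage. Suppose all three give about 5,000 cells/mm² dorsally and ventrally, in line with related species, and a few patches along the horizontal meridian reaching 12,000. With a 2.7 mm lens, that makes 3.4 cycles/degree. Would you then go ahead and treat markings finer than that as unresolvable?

The conversion is sound. Assuming a typical focal length of 2.55 lens radii, 12,000 cells/mm² gives roughly 3.4 cycles/degree. Shrinkage is corrected, and counting displaced amacrine cells would inflate the estimate, which is safe for an upper limit. Optical blur and neural pooling would likewise tend to put real performance below it. The damaging error would be an undercount at the peak.

Sparse sampling could cause that, but resampling the peaks largely answers it, provided the cells are there and visible. The less reassuring feature is that the high counts come as a few patches along the horizontal meridian. These could be real specialisations, but they could also be the countable remnants of a denser continuous streak. Pulling out the vitreous can strip the inner retina, while vitreous left behind can impede a brief stain. Where ganglion cells are stacked, drying can also collapse the layers and make deeper cells hard to distinguish. Any of these could affect the densest region most.

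The stated checks do not exclude this. A low coefficient of error measures sampling precision, and three retinas prepared identically can share a bias. Agreement with related species dorsally and ventrally validates only the sparse regions, which do not set the limit. Because acuity scales with the square root of density, a modest undercount would matter little, but missing half the cells would put the true figure near 4.8 cycles/degree.

Markings finer than 3.4 cycles/degree should therefore not yet be treated as unresolvable. First section a fellow eye with the vitreous left in place, cutting across the meridian, and make disector counts within and between the patches. If these agree with the wholemounts, adopt 3.4, and otherwise use the higher peak. An undercount is only a risk, but confidence is high that it merits this check.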